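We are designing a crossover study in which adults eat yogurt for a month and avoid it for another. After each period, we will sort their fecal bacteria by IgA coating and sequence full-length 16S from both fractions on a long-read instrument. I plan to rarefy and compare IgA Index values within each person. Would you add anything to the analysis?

Yes, record log2(IgA+ reads / IgA− reads) at every visit before rarefying, since it can change within a person. In young children's flow-sorted V4 MiSeq data, overall index profiles vary with this imbalance despite rarefaction, possibly for reasons other than depth. That warrants checking your platform too.

Plot it by diet and test its association with the profiles, respecting the pairing. Add it beside batch in your within-person model. This adjustment has no established gain in accuracy and could erase real coating changes, so present the yogurt effect both with and without it.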